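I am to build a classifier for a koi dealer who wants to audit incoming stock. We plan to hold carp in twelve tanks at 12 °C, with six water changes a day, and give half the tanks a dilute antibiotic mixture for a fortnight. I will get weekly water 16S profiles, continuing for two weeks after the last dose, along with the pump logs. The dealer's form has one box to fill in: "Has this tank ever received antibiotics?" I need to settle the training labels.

The word that matters on that form is "ever". In cool, well-flushed carp tanks, water becomes hard to tell from controls about a week after dosing stops, so pump logs would be a poor guide if I had to say whether it was still disturbed. But I am being asked about the past, which the logs record directly. A dosed tank with ordinary-looking water is a true positive, and missing it should count against my model. I will mark every sample taken after a tank's first dose positive and all the others negative.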